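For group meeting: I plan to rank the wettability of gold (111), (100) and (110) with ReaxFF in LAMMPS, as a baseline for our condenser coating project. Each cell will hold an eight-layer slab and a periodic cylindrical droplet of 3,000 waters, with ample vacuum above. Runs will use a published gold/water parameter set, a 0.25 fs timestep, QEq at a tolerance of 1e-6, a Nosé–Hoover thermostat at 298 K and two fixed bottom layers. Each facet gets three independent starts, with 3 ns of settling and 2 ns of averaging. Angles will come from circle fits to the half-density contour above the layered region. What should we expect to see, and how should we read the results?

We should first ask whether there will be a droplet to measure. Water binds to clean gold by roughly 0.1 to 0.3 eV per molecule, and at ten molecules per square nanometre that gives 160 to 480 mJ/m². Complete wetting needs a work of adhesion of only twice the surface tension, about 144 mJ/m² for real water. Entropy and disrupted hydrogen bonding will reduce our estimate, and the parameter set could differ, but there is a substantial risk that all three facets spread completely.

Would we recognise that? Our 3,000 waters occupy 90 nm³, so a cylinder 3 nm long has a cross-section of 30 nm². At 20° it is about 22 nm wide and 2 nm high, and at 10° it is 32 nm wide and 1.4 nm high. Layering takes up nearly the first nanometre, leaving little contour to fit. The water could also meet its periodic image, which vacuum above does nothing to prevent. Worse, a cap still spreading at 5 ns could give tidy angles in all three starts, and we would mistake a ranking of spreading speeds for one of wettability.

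Even a settled shape helps only if the attraction behind it is physical. Our estimate assumed neutral water on neutral gold, so what keeps each of them neutral in the simulation? Nothing does. QEq fixes the charge of the entire cell and lets electrons move any distance, as though the droplet were a conductor. The slab and water could end up oppositely charged and pull together, lowering the angles or forcing complete wetting. Because we already expect clean gold to wet, we would easily accept that artifact, and it could also reorder the facets.

How much charge moves depends on the parameters and has to be measured. Before committing to nine long runs, we should total the charge on each phase during a short pilot on every facet. If the droplet becomes appreciably charged beyond its contact layer, we discard those angles and use an ACKS2 parameter set, which restrains long-range transfer. Once the charges look physical, we can rank the droplets whose base widths stop growing.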